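A plant biologist would naturally assume that six days on rapamycin reveal more than two. Yet Arabidopsis roots can resume normal growth within a day or two, possibly because the drug precipitates, so their final length understates their sensitivity. Whenever a response fades while the experiment runs on, waiting weakens the evidence.

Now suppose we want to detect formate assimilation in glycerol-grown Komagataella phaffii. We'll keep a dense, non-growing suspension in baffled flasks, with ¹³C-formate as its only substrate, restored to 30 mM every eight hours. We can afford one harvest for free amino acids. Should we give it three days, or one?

Like the root, a metabolite pool can drift back towards its control. Formate supplies little energy, so the cells probably starve, and unlabelled carbon from their own biomass dilutes the pools. A root at least keeps its early growth on record, whereas a pool replaces its contents. We could end up denying assimilation that really happened.

So choose one day. Despite refeeding, labelling tends to fall by 72 hours, with methionine the known exception. About 24 hours is the best supported time, although few have been tested. Measure residual formate at every feed, calculate consumption per hour and per unit of cells, and if that rate drops sharply before your planned harvest, quench the cells then.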